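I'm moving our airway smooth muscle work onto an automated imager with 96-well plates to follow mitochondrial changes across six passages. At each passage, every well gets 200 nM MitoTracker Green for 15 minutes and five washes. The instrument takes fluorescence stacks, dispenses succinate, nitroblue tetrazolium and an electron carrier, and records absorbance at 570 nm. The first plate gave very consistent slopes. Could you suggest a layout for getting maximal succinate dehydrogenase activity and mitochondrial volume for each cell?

Change the label before running another plate. That MitoTracker Green exposure can lower the enzyme's maximal activity despite the washes and the carrier, whichever instrument reads it. Because every well was stained, your slopes can agree and still all be low.

1. Label the main wells with matrix-targeted GFP, which has no detected effect on activity. Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, wash with PBS and withdraw serum for 48 hours.
2. Reserve unlabelled wells on the same serum schedule. Support for GFP is still thin, so compare activity in 20–30 labelled, imaged cells with as many unlabelled cells.
3. Include a few wells stained the old way to gauge the bias. No general factor exists for rescuing the first plate.
4. Image evenly labelled, separate cells, then fit each cell's linear absorbance rise and subtract the succinate-free slope. Divide by its mitochondrial volume fraction for relative activity per mitochondrial volume.

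Use GFP at every passage. It gives higher volume densities than MitoTracker Red, so mixing labels could mimic mitochondrial growth.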